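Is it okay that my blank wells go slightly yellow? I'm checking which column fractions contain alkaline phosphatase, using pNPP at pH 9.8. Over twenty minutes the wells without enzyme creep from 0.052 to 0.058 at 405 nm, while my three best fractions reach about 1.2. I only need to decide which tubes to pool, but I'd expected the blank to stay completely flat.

Yes, that's normal. pNPP hydrolyses slowly by itself at alkaline pH, releasing a little yellow p-nitrophenol. Your blank rises by only 0.006, about 0.5% of the signal from your best fractions, so it won't affect which tubes you choose.

To finish the job:

1. Subtract the twenty-minute blank from the readings taken at the same time, and plot them against fraction number.
2. Pool your three best fractions, assuming they sit together in one peak. Include neighbours above roughly 10 to 20% of the peak activity if yield matters most, or only those above about half if you care more about purity.
3. Save a small aliquot of each fraction before mixing, in case you want a gel later, and keep the side fractions cold until you've checked the pool's activity.

Next time, you can run the assay exactly as it is, with freshly made pNPP kept out of the light.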